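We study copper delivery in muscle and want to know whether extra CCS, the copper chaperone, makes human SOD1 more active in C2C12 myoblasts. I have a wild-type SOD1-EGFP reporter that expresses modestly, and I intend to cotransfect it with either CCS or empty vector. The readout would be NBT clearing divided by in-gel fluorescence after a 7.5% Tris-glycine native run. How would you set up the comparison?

C2C12 is a mouse line, so every lysate will contain mouse SOD1, which runs too close to SOD1-EGFP on your gel for reliable densitometry. CCS also activates the host enzyme. Extra clearing could therefore come from either protein, while fluorescence counts only the reporter. Modest expression should make that contamination more serious.

Build a SOD1-tdTomato reporter for the activity gels, and reserve the green one for imaging and denaturing westerns. Its better separation is a qualitative observation from one cell line, so start with a pilot in your myoblasts. Run untransfected cells and inactive G85R-tdTomato beside the reporter, scan, stain with NBT/riboflavin, and align the images. Alter the acrylamide percentage or running time until both controls lack clearing wherever the fusion runs.

Next, compare CCS with empty vector at a loading where both signals are linear. Calculate background-subtracted fusion clearing over corresponding fluorescence, keeping the species consistent and the mouse band outside your boxes. Express this relative to empty vector on the same gel, and give the dimer fraction separately.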